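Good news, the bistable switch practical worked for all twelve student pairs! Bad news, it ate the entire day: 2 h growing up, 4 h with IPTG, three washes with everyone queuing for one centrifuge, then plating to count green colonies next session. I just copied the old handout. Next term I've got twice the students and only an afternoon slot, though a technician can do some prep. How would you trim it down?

I'd have the technician do the growth and try a shorter, stronger induction. More IPTG may cut four hours to about 30 minutes, probably by inactivating LacI sooner, though fewer cells may switch.

- Pilot 1, 2.5, 5 and 10 times your dose for 15, 30 and 60 minutes against the handout's protocol. Pick the shortest pulse giving normal growth and plenty of green colonies.
- Replace the washes with serial dilution. The roughly 100,000-fold dilution needed for plating takes even 10 mM IPTG to 100 nM, far below inducing levels.
- Provide prefilled dilution tubes and labeled plates, and have pairs plate 100 µL from two or three neighboring dilutions.
- Count green colonies next session as before.

If short pulses fail, have bulk cultures started six hours before class, keeping your proven timings, and give each pair induced and uninduced aliquots. Class should then take about two hours. If the morning start is awkward, induce overnight and dilute about tenfold further. Have the technician rehearse whichever version you choose, and refrigerate a set of plates shortly before class as backups.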